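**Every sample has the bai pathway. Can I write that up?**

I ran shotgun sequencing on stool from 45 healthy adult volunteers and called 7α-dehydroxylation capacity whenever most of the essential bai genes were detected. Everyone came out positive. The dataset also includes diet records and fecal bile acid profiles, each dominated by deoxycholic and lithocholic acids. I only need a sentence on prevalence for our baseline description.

**Best answer**

Requiring a majority of the genes is a common approach, and its weakness is that baiA, baiB, baiCD, baiF and baiH can all be matched without a producer, probably through related enzymes. That causes false positives where true carriers have disappeared, as can happen in short bowel syndrome. There you would base the call on baiE.

Your volunteers, though, all have stool dominated by deoxycholic and lithocholic acids. Gut bacteria make those by the very reaction you are calling, so you have no producer-free samples to misclassify. Widespread carriage is also what one expects in healthy adults.

Keep your calls. Check your blanks as you normally would, divide positives by samples tested, and give the reference set, alignment thresholds and majority rule in your methods. Then write that capacity was detected in all 45 participants, in agreement with their fecal bile acid profiles. Keep the claim to presence, since gene hits do not measure conversion rates. You have no need to rescore anything for that sentence.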